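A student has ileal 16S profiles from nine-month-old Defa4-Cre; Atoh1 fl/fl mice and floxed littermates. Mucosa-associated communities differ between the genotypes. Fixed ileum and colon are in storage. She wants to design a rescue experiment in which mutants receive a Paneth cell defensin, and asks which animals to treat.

Stain the stored tissue before designing the rescue, and reserve any Paneth-specific test for young mice whose other lineages are verified as intact.

**1. Why might defensin replacement at nine months mislead her?**

By then, this cross is expected to lack many or all ileal goblet and enteroendocrine cells along with Paneth cells. Lost mucus or hormones could have shifted the community, so a failed rescue would say little about defensins.

**2. How does she establish what her profiles represent?**

She counts lysozyme, MUC2, and chromogranin A positive cells per crypt-villus unit in both genotypes. She scores DCLK1 separately, as ileal tuft cells can arise without Atoh1. Colon should be spared and controls for every stain except lysozyme. This check matters because the broad loss rests on limited observations in TNF-overexpressing animals.

**3. Which mice should receive treatment?**

She should use validated mutants aged about six to ten weeks, after confirming that their microbiota also differs. An independent model that kills Paneth cells directly would strengthen the attribution. If her older mice show broad depletion, their profiles describe small intestinal secretory deficiency.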